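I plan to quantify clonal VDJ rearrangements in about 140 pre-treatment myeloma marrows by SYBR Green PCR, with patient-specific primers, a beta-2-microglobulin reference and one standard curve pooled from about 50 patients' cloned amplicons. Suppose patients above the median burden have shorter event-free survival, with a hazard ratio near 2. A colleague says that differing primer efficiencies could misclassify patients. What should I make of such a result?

I'd first work out how much error the primers could introduce. If one patient's assay multiplies its product by 1.9 per cycle while the pooled curve assumes 1.95, the discrepancy over 25 cycles is about twofold. A poor assay running at 1.8 would be out by about sevenfold. The beta-2-microglobulin reference corrects for DNA input but cannot remove this error, so your colleague is right that individual values will be imprecise.

Next I'd set that against the real spread. Myeloma aspirates run from around one per cent tumour cells to most of the sample, given patchy disease and dilution with blood, so I'd expect roughly a 30- to 100-fold range. Errors of two- or threefold will swap patients near the median, perhaps a fifth of the cohort as a rough guess, while mostly leaving clearly high and low patients in place.

Could those swaps create a hazard ratio of 2? Primer efficiency would have to track prognosis strongly. It depends mainly on junction sequence and primer design, and I see no good reason for these to predict relapse. Errors unrelated to outcome mix the groups and pull the ratio towards 1.

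I also wonder about SYBR Green detecting primer dimers or normal B-cell rearrangements. That matters near the detection limit, but pre-treatment marrows should typically supply hundreds to thousands of clonal copies per reaction, well above that background, and melt curves would flag most exceptions.

I would therefore take the result as evidence that higher marrow clonal burden is associated with shorter event-free survival, with primer variation more likely to have weakened the association than produced it. If about 90 patients have events, the 95% interval would be roughly 1.3–3. I wouldn't treat the median as a transferable clinical cutoff, and any claim of independent prognostic value would need adjustment for stage and cytogenetics.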